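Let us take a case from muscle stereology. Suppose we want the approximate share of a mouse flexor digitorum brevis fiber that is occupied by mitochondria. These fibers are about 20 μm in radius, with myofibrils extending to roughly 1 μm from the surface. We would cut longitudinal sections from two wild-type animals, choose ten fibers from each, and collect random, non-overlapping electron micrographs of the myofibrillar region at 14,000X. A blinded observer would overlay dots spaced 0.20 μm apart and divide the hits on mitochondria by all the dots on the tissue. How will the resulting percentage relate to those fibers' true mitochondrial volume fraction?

Point counting came from work on rocks, where grains are scattered through the material, and muscle is much more ordered. The method does not actually need randomly oriented structures, however. It needs every location to have an equal chance of being hit, so longitudinal sections are fine for volume fraction. Your 0.20 μm grid could fall into step with the repeating rows of mitochondria, but random placement over many micrographs averages that out.

The more relevant assumption is that the sampled region represents the whole. Muscle has subsarcolemmal mitochondria, which pictures of the myofibrillar region miss. In a fiber of 20 μm radius, the outer 1 μm holds 1 − (19/20)², or about 10%, of the volume. If that rim were twice as rich in mitochondria as the interior, an interior value of 8% would correspond to 8.8% overall, and at three times as rich, to about 9.6%. For you to be wrong by twofold, the rim would need about eleven times the interior density, making it almost solid mitochondria in this example. Peripheral clusters in these mostly fast fibers are patchy and share the rim with nuclei and cytosol, so that is unlikely.

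The method also assumes a section thin relative to the objects. Small mitochondria in a section roughly 60 nm thick can project slightly larger than they are. This is a modest error if you score only clear profiles, and it tends to oppose the missing rim.

Your percentage should therefore be a reasonable approximation of those fibers' true mitochondrial volume fraction. Strictly, it measures the intermyofibrillar fraction, and it will probably run slightly low for the whole fiber, by roughly a tenth of its value, or around one percentage point. That is adequate for your purpose, provided you state which region was sampled.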